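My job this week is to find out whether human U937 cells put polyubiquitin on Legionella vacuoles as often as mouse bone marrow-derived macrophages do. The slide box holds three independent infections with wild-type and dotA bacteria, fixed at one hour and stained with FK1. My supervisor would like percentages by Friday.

These intact cells will probably do, and I expect about 55–80% of wild-type vacuoles to be positive. But FK1 also lights up cytosol, so counting straight away could miss rings. Labs disagree on whether that happens in U937, and it's unproven in fly Kc167 cells, so I'll check our slides. If wild type clearly differs from the dotA negative control in each host, I'll count. If cytosolic glare hides my positive control, I'll repeat the infections, gently break both cell types, and stain vacuoles from their postnuclear supernatants.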